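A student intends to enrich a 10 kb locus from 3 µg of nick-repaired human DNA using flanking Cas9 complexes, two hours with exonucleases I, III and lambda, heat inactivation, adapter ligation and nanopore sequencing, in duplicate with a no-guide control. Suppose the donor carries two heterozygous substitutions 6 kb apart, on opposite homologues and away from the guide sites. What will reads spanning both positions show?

Let's follow one target molecule. Cas9 cuts on either side and stays bound. For two hours, exonucleases consume exposed DNA while Cas9 shields our fragment's ends, assuming the guides are oriented for protection. Prior nick repair removes most internal entry points for exonuclease III. If our molecule loses protection, it is degraded, which costs yield without changing the survivors' alleles. Neither substitution touches a guide site, so both homologues should fare alike.

Next we heat it. Could its strands separate and pair with the other homologue? At a typical 75 to 80°C in magnesium-containing buffer, a 10 kb duplex may open locally but should hold together. Even a heteroduplex would retain the original phase along each strand, and the pore reads one strand at a time. There is no PCR to switch templates, and ligated chimeras should be rare and recognisable by their structure.

We therefore expect two classes of spanning reads in roughly equal numbers: variant at the first position with reference at the second, and reference at the first with variant at the second. A few double-reference or double-variant reads will arise, mainly from basecalling errors. Both duplicates should show this trans arrangement, while the no-guide control should yield few or no spanning reads.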